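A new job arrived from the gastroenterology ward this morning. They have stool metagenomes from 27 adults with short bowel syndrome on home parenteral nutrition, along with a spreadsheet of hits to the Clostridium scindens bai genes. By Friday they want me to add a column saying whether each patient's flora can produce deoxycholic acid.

Counting genes is tempting, but baiA, baiB, baiCD, baiF and baiH can appear together where secondary bile acids are nearly absent. I'll fill the column from baiE. Finding baiG or baiI will reassure me, though their absence won't overrule it.

First I must realign, because negatives against one species are untrustworthy. I'll add uncultured Oscillospiraceae, Dorea AM58-8 and Eubacterium c-25 references and keep identity near 80%, since dropping it could catch stray baiE-like genes. Support for this approach is slim, so I'll request bile acid measurements on a few stools.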